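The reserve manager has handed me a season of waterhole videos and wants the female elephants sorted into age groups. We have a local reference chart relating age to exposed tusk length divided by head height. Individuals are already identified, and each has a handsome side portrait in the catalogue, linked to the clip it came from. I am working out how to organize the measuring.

Go through each elephant's clip and measure the frame where the tusk lies most squarely across the line of sight. That has to be my rule even when the portrait looks ideal, because a slight turn is hard to see until I watch the head move. Projected length falls with the cosine of the angle out of the image plane, so 25 degrees costs nearly a tenth while head height may barely change. The portraits would therefore tend to make these females too young.

I will compare successive frames through a head swing, pick the most perpendicular view, take both dimensions from it using the chart's landmarks, and look up the ratio. Animals lacking usable footage get broad age groups, with a warning that tusk-based estimates are probably low.

I do not know how often this changes an elephant's class. I will score a subsample both ways, calculate the fraction reassigned and mean signed shift per starting class, bootstrap an interval, and merge unstable classes. Breakage and individual growth differences will remain whichever frame I choose.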